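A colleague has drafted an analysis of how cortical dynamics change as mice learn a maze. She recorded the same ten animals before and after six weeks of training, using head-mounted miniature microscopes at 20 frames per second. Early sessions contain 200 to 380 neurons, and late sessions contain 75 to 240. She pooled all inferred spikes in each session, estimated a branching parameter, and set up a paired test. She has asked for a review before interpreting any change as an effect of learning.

Using every detected cell is customary, because multistep regression is thought to be indifferent to subsampling, but that assurance covers spikes lost at random. A miniature microscope tracks a fixed set of cells and merges their firing into 50 ms frames, which together can depress m. Her later sessions have fewer cells, so an apparent retreat from criticality could arise with no change in the brain. Pairing does not remove this bias. I recommend the following revision.

First, compute the slopes r_k of summed activity A(t+k) on A(t) and fit r_k = b·m^k. Keep the lags identical across sessions and cover several autocorrelation times, τ = −50 ms/ln(m).

Second, check stationarity against an offset exponential and a line. A session fails if adding the offset cuts the squared residual by over half, if the two τ estimates are separated by more than twice the smaller, or if the line fits better than the simple exponential. A nonsignificant mean r_k alone should not disqualify an obvious decay.

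Third, and most importantly, rerun the fit on many random cell subsets of several sizes and plot m against size for every session. Completely flat curves would vindicate her original approach.

Fourth, if the curves rise, hide the session labels and fix one size at which they have levelled out. Underestimation can be severe below about 100 cells, so 125 or more is a starting point, though one drawn from a single model. Remove pairs in which either session falls short, and state which stage caused each removal. Trimming everything to 75 would leave a bias that varies with the true m.

Fifth, run the paired test on each session's average over repeated draws, describing those averages as probable lower bounds. The frame intervals agree, so no conversion is needed.

Last, verify that time shuffling brings r_k near zero. Since equalising counts has not been directly tested, she should also show that her conclusion persists at other sizes, including one that retains all ten mice.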